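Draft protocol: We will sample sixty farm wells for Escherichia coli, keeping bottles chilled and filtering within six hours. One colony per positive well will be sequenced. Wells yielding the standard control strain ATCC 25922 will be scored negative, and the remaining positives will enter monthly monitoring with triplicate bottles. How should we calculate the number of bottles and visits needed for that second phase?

Comments: Die-off in transit is the obvious concern, but chilling and prompt filtration deal with it adequately.

The bottle count depends on a scoring rule that equates a familiar genotype with a laboratory accident. Reference organisms in worldwide use may also live outside, scarcely changed. This is true of Salmonella ATCC 14028, possibly through repeated, short-lived escapes.

For ATCC 25922 it is only a suspicion. If it holds, you would label polluted wells clean, order too few bottles and never revisit the wells that could expose the error. A core-genome match is insufficient to establish contamination, so budget for every positive well and add these steps.

1. Record matching wells as provisionally positive, with the source unresolved.
2. Establish which controls each handling laboratory used, and whether they were handled alongside the sample.
3. Inspect whole assemblies. Engineered markers indicate laboratory origin, new natural plasmids or prophages favour time outside, and finding neither decides nothing.
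4. Test the suspicion by seeking verified recoveries from independent laboratories that don't use this strain.
5. Send fresh water to such a laboratory, and rescore a well only on independent evidence of contamination.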